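If you use LOVTRAP to release a protein from mitochondria and then switch it off again, you probably expect the cargo to return within minutes of darkness in nearly every cell. However, efficient release and fast LOV2 dark reversion do not guarantee recapture. The plain TOM20-LOV2 anchor releases Zdk1-GEF-H1 but recaptures it poorly, and it tends to form aggregates, although the evidence for both problems is anecdotal.

One guess is that the aggregates hinder recapture. Anchor and cargo expression levels, or prolonged exposure to light and active GEF-H1, could instead be responsible. Checking recapture in each cell protects your conclusions whichever is right.

For new reversible experiments, default to NTOM20-CCL-moxBFP-CCL-LOV2, which places moxBFP between coiled-coil linkers, though the size of its advantage isn't established. Even with this anchor, cargo returns to mitochondria in only about half of cells after prolonged illumination. This holds for mCherry-Zdk1-GEF-H1(C53R) in transiently transfected U2OS cells. Whether it extends to other cargoes, other cell lines or brief pulses isn't established, so check those too.

Start with dim blue light (about 427 nm) for gradual release, at about 3 μW for 30 minutes. Then lower it in three steps over 10 minutes and allow about 33 minutes of darkness. This schedule is workable, but it isn't known to improve recapture over other schedules. You can tell that the anchor and schedule are working when cytosolic cargo rises in the light, then falls toward baseline in the dark as the mitochondrial signal returns. Measure cytosolic cargo by epifluorescence, away from dense mitochondria and the nucleus.

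Begin your analysis by scoring that return in each cell, and assess downstream reversibility only in cells that recover. Expect to lose about half, and report the exclusions. In the cells you keep, check that the downstream response reverses as cytosolic cargo falls. A response that persists in a cell without recapture tells you nothing about whether the pathway is reversible.

If you only need graded, one-way release, the plain anchor is still a sound choice. If you already use it and need reversal, run a pilot before rebuilding your system. Image the cargo before light, after release and through about 30 minutes of darkness, using both your intended exposure and a brief pulse that releases a similar amount. If only the long exposure fails, try shortening it. If failure tracks expression, try adjusting the plasmid ratio. If failure tracks aggregates, test the redesigned anchor alongside your current one. If recapture is complete, keep the anchor you have.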